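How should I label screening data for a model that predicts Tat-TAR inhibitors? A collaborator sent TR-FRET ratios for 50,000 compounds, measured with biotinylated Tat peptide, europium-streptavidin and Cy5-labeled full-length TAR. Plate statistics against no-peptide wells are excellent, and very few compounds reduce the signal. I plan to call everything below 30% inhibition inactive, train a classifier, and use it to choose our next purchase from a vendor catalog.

Before assigning any labels, ask your collaborator to show that an unlabeled competitor suppresses this exact assay. In Tat-TAR measurements, streptavidin can produce a strong, reproducible signal that is largely nonspecific. True inhibitors could then fall below your cutoff, and the apparent actives could be dominated by quenchers. Your model would learn those errors. Statistics against no-peptide wells cannot expose the problem.

I would work in this order.

1. Request a plate with the original reagents and buffer, read as the ratio of 665 nm to 615 nm emission. Titrate in each unlabeled wild-type partner and its binding-site mutant. In a responsive assay, a roughly tenfold wild-type excess should remove most of the signal, while mutants should do little.
2. On that plate, also replace the labeled RNA with a bulge-deleted version and, separately, the tagged peptide with an arginine-substituted version. Both should fall toward background, allowing for some residual RNA signal.
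3. If these controls pass, keep the data. The warning comes from limited conditions, and your collaborator's may differ.
4. If they fail, treat the inactive labels as unknown. Rescaling or moving the cutoff cannot reliably recover inhibition that the assay barely registered.
5. In that case, have the assay rebuilt with FLAG-tagged peptide and a 31-nucleotide Cy5 hairpin, near 50 nM each, and about 2.5 nM europium anti-FLAG. It will be dimmer but should be displaceable. Simply transferring biotin to the RNA is unlikely to work, and long TAR retains more bulge-independent signal.
6. Repeat the controls and require Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| above 0.5 for uninhibited versus competitor wells. Then rescreen the library or a diverse subset, including former inactives.

Train on the validated measurements, and check representative actives by gel shift before buying anything. Even then, your model predicts biochemical inhibition, and few such hits will work in cells.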